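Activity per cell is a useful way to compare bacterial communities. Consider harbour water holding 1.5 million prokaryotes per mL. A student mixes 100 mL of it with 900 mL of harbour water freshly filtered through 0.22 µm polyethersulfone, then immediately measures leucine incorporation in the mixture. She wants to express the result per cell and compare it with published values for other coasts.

Add the cells in the filtrate to the denominator. About a tenth of coastal prokaryotes pass such filters, roughly 9-15% for polyethersulfone, with other materials differing. The mixture therefore holds about 1.5 million × (0.1 + 0.9 × 0.12), or 310,000 cells per mL. Dividing by the nominal 150,000 would roughly double the reported activity per cell.

Because the passage range rests on limited sampling, confirm it by counting the mixture with a threshold that captures dim cells. The passing cells are unusually small and represent a different blend of taxa, so the corrected rate describes an altered community.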